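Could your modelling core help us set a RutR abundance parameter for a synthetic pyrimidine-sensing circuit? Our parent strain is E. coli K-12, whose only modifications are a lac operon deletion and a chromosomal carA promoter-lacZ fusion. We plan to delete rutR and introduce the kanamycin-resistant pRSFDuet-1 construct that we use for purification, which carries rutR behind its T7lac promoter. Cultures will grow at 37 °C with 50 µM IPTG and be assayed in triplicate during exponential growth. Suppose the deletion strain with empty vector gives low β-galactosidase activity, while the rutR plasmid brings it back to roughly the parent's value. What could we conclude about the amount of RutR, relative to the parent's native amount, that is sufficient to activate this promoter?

Low activity with empty vector and recovery with the rutR plasmid would indicate that the construct supplies functional RutR. The empty vector accounts for kanamycin and most of the plasmid burden, and the lac deletion removes native β-galactosidase. Exponential sampling in a common medium should keep growth phase and pyrimidine supply comparable.

It is tempting to treat a purification plasmid with IPTG as a source of excess protein. However, its T7lac promoter needs T7 RNA polymerase, and the listed modifications give this K-12 strain no such gene. In a purification host, IPTG both induces that polymerase and releases the operator. Here it can only relieve repression by the LacI that the plasmid supplies. Loss of LacY changes inducer uptake, but that is secondary when the polymerase is absent.

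Rescue is still plausible, because host polymerase can read through from elsewhere on the plasmid or start at weak, accidental promoters. The RSF origin gives many copies, and the vector provides a strong ribosome binding site. A trickle of transcription per copy could therefore yield less RutR than the parent has, about the same amount, or considerably more. Neither the promoter's name nor the 50 µM dose tells me which.

Matching reporter activity does not settle the matter. Once the RutR site at carA is mostly occupied, extra protein should add little, so very different abundances could give the parent's value. Uracil weakens RutR binding to DNA, and any purification tag could alter its activity, which further separates total protein from effective protein. Triplicates improve the precision of the activity measurement without identifying abundance.

I would conclude only that the unknown amount made by this plasmid is sufficient under these conditions, and I am confident that no ratio to the native amount follows. I would leave the parameter unfixed until RutR has been measured in parent and rescued cultures by targeted mass spectrometry of shared peptides, using the deletion strain as the blank. That ratio would give the model one demonstrated sufficient level, which is an upper bound on the minimum needed for activation.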